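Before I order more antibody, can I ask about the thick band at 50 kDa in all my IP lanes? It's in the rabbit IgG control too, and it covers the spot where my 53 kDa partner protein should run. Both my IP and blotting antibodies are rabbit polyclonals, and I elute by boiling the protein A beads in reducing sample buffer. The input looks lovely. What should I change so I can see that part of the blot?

That band is the heavy chain of your IP antibody. Boiling releases it from the beads, and your anti-rabbit secondary detects it, so more of the same primary won't help. These are the fixes in the order I'd try them.

1. Switch to a conformation-specific secondary, such as TrueBlot or VeriBlot, which prefers native IgG and lets you keep both antibodies. Use fresh reducing agent and boil thoroughly so the IP antibody is fully denatured. A light-chain-specific anti-rabbit also works, though the signal can be weaker.
2. Blot with a mouse primary against the partner, if a good one exists, and a secondary cross-adsorbed against rabbit IgG.
3. If the band persists, crosslink the antibody to the beads with DMP or BS3. Elute with 0.1 M glycine at pH 2.5 for five minutes, then neutralize with a tenth volume of 1 M Tris at pH 8.5. Check bait recovery, since crosslinking can weaken binding.

It also helps to use only 1 to 2 µg of IP antibody and run an 8% gel further. On the next blot, include an IP with antibody and beads but no lysate. If that lane is clear at 50 kDa, you've fixed it. If a band remains with the new secondary, try protein G beads, because boiling can shed protein A, which runs nearby and binds rabbit antibodies on the membrane.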